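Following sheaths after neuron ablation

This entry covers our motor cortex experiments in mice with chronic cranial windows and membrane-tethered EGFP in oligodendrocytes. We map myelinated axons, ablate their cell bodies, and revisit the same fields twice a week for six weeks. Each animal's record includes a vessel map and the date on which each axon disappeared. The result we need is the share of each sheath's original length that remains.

1. Use two-photon excitation at 920 nm for all visits. Confocal can miss faint membrane joining bright remnants, which probably inflates loss.
2. Choose settings on sheaths already lacking axons, because healthy ones are misleadingly easy to see.
3. Trace through faint connections, since they are surviving sheath. Exclude only shortened ends and, by convention, signal-free gaps exceeding about 1.5 µm.
4. Record 100 × current length / baseline length, so sheaths are comparable.
5. Check affected and healthy sheaths in both modes during one visit, because the bias remains unquantified.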